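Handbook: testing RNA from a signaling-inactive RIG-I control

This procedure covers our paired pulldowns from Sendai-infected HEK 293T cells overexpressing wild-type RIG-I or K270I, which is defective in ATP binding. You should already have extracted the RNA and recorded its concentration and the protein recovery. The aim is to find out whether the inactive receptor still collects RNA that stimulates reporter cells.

A pulldown's activity reflects which RNAs occupied the sensor. RIG-I that binds ATP without hydrolyzing it apparently gets trapped on host RNA in place of viral RNA, giving nearly inactive eluates. K270I is defective in ATP binding and escapes this trap, so the ordinary comparison applies.

1. Transfect equal RNA masses, so that yield cannot masquerade as potency.
2. Subtract the signal from an irrelevant-protein pulldown, because beads carry some RNA nonspecifically.
3. Compare against a wild-type titration, expecting similar activity, because the reporter cells supply their own functional receptor.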